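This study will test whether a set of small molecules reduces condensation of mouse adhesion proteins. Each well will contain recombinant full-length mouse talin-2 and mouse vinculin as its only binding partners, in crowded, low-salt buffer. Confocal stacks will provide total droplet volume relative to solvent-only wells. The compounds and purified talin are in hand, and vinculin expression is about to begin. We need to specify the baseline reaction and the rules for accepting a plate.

Without a separate talin activator, appreciable droplet volume depends on vinculin having both of its head–tail contacts disrupted. The customary N773A/E775A mutant disrupts only one, and the isolated D1 domain does not condense talin, so either would leave no signal to inhibit.

Construct: We will align mouse and human vinculin and introduce the equivalents of human N773A, E775A, K944Q, R945Q and K1061Q into the full-length protein. Because the requirement is known for human vinculin, we will first check our construct against mouse wild type and the double mutant.

Baseline: We will titrate equimolar proteins from 1 to 6 µM at pH 7.5 in 50 mM KCl and 0.25% methylcellulose, matching solvent and carried-over salt. We will choose a concentration that gives reproducible droplets and image at one hour at room temperature.

Acceptance: Solvent wells must contain round, fusing droplets. Wells with the fivefold mutant plus A50I, which blocks talin binding, must be essentially clear.

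Outcome: We will divide summed droplet volume in each treated well by the solvent mean, using equal imaging volumes. Conclusions will apply only to these in vitro conditions.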